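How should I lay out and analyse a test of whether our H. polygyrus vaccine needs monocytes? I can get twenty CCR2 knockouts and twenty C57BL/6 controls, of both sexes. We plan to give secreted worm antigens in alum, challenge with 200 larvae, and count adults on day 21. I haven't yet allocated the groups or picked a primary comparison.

Best answer: You are removing cells that may be needed to endure the infection as well as to fight it, and then waiting three weeks for your data. Whenever a readout requires survival, a second job like that can empty a group before it yields a number.

Your larvae burst back out of the gut wall at about days 7–9. At this dose, unvaccinated CCR2 knockouts can die then with intestinal bleeding, whereas vaccinated ones survive and expel the worms. Nobody has established why, and rates may vary between colonies. Losing those controls would leave a genotype-by-vaccine interaction impossible to estimate.

So spend a few unvaccinated knockouts on a pilot. Settle humane endpoints first, and watch for weight loss, pallor, hunching and bloody faeces through days 6–10. If there are deaths, take that group and matched comparators on days 5–6 in the main experiment. This tells you about larval establishment and cell recruitment, but is too early for expulsion.

For day 21, make your primary result the difference in burden between vaccinated knockouts and vaccinated wild types, with its confidence interval. Keep alum-only wild types to prove that the challenge took, and report survival for every group.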